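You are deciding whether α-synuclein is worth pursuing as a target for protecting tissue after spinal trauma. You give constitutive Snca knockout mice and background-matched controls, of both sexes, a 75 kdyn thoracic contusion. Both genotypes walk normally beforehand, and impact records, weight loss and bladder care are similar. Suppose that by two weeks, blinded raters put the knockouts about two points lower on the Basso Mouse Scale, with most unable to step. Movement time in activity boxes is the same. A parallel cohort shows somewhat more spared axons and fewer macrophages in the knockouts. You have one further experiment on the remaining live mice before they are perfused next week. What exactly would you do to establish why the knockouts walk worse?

The knockouts walked normally before injury, took similar impacts and stayed comparably well, so a baseline defect, harder hit or general illness looks unlikely. Equal movement time argues against low motivation, although forelimbs can supply that movement. With more axons surviving, extra tissue destruction is also a poor explanation.

Two weeks is early, so they could simply be recovering late, but another week of scoring would not tell you why. Two points near the stepping threshold could also reflect a small difference in drive. That draws me to how well the spared axons work. Alpha-synuclein helps regulate vesicle cycling, notably in dopamine terminals. An intact pathway may have enough reserve to hide its absence, whereas a depleted one may fall below what the lumbar stepping circuits need.

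That idea predicts improvement within minutes of replacing the missing signal. L-DOPA depends partly on the terminals you suspect, so I prefer a direct agonist. Dose matters with apomorphine, since too little can suppress release through autoreceptors and too much causes stereotypy. A D1-type agonist avoids the first problem, though excess could still disrupt stepping.

I would run a randomised, blinded crossover in both genotypes, balanced by sex, giving saline and SKF-81297 at 1 and 3 mg/kg intraperitoneally, with sessions 48 hours apart. Score the Basso scale and film plantar steps before injection, at 20 minutes and the next day. The deciding result is a reversible gain that is larger in knockouts and restores stepping. As checks, record movement time to expose simple arousal, and confirm that controls have room to improve, since a plateau could fake selectivity. I expect at least partial rescue, with only moderate confidence, because serotonergic drive could be the weak link instead. Rescue would support inadequate dopaminergic drive through usable circuits, without locating the defect in the cord, and would keep alpha-synuclein worth pursuing as a target for protecting tissue.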